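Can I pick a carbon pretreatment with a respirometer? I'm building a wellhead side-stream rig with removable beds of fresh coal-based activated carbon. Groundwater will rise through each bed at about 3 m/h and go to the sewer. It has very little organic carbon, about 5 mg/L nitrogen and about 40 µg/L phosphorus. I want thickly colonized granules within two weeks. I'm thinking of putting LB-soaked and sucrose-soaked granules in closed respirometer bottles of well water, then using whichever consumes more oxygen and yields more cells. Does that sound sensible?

Use sucrose in the rig, and don't let the bottles decide. A respirometer bottle is a closed batch. In water like yours, growth on sucrose runs short of minerals there, so LB can produce over ten times as many cells. Beds fed once-through go the other way, with sucrose giving about five times the attached cells of LB at around day eight. Continuous delivery of nitrogen and phosphorus is one possible explanation, though it remains unproven.

Here is how to set it up.

1. Wash and dry the carbon. Add 4 mL of sterile sucrose solution at 5.9 g/L per gram, and shake at 150 rpm for 24 hours at room temperature.

2. Measure dissolved organic carbon before and after. Multiply the drop in concentration by the liquid volume and divide by the dry mass. You should get about 10 mg of carbon per gram.

3. Shake the granules in sterile purified water for another 24 hours.

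4. Pack the beds and start the flow. Your velocity is close to a workable 3.3 m/h, and you should aim for about two minutes' contact.

5. Sample the top layer. Sonicate 1 g of wet granules in 10 mL water for 30 seconds, stain with SYBR Green I, and count by flow cytometry. Convert to cells per dry gram.

If you would like a real comparison, do it on the rig at your working flow. Run replicate beds of unloaded carbon, LB, sucrose, and sucrose with trace nitrogen and phosphorus, and count attached and effluent cells on days four and eight. Keep plain sucrose if it wins, supplement it if it wins only with nutrients, and switch to LB if it loses both ways.

Sucrose beds shed extra cells for about two weeks, which your sewer connection takes care of. The biomass gain is gone by two months, so load with sucrose and pull your granules at about day eight.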